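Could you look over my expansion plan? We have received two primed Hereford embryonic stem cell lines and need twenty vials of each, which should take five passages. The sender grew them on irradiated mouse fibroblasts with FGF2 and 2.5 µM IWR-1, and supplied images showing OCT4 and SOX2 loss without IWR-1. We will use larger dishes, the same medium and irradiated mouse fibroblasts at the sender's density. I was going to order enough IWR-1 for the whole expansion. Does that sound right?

Your cells will still be on mouse fibroblasts, so the sender's evidence applies. Order the IWR-1.

The requirement becomes doubtful when established bovine cells move to vitronectin with FGF2 and Activin A. There they can retain OCT4 and SOX2 without it for at least four passages, probably because removing feeders removes a WNT source. Labs have had mixed results with that, so check by withdrawal and a WNT agonist challenge if you ever make that move. Larger dishes give you no reason to do so now.

Prepare the feeders at the stated density and thaw into the sender's complete medium. Include 2.5 µM IWR-1 at every feed and split, since omission on feeders should cost you both markers within the length of your expansion. Follow their passage schedule and freeze a few early vials as insurance. Calculate the order from your total medium volume, allowing 2.5 µmol per liter plus some spare.

At banking, confirm OCT4 and SOX2 staining, karyotype and freedom from mycoplasma. Then thaw one vial per line to check recovery.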